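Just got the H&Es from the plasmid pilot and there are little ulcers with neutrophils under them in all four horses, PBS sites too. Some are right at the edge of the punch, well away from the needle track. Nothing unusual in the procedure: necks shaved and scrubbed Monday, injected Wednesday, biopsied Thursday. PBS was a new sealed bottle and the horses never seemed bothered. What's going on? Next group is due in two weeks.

Monday's shave and scrub is the likeliest cause. Ulcers at PBS sites and away from the needle track suggest preparation injury, which can still be neutrophilic three days later, even when the skin looks normal and the horse isn't bothered. Rubbing is less likely.

For the next group, use clippers, leaving 1 to 2 mm of hair, and wipe gently. Rinse off any antiseptic, inject only intact skin and include a prepared but uninjected site. Leave any shaving until immediately before biopsy, so inflammation has little time to develop.

The razor, the scrub or both could be responsible. If your approval allows, compare shaved and scrubbed, clipped and scrubbed, clipped only and untouched patches on one horse this week, with biopsies three days later. That should separate razor from scrub in time. If even clipping irritates, try it a week ahead and confirm healing by biopsy.

In the pilot, score deep inflammation separately, away from the ulcers. Blame the plasmid only for ulceration beyond that at PBS sites, but similar scores don't establish epidermal safety, since the background could hide an effect.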